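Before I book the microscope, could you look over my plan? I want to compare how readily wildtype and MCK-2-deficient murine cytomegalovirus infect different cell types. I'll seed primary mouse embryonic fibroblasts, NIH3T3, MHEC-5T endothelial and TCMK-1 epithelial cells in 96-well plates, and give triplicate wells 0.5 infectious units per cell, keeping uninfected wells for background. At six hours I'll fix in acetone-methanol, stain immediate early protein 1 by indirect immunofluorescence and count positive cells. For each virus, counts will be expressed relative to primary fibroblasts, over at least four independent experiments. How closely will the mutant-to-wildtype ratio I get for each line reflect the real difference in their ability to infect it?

Immediate early protein 1 appears once the virus has entered, delivered its genome to the nucleus and begun gene expression. Six hours is well before progeny emerge, so each positive nucleus represents a cell infected by your inoculum. Dividing by the fibroblast count for each virus then largely cancels differences between the two stocks.

I did wonder about the mutant entering normally but replicating poorly in one line, which this stain would miss. That would matter if you were asking about yield or spread, but you are asking how readily cells become infected. A later block cannot change the six-hour count, and MCK-2 is part of a gH/gL entry complex, so you are looking at the relevant step. Waiting until progeny spread would only blur the comparison.

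Your ratios should therefore reflect the real differences in ability to start an infection closely, with fibroblasts as the reference. A ratio near one means that losing MCK-2 affects that line no more than it affects fibroblasts, while 0.5 means roughly half the relative efficiency. At 0.5 infectious units per cell, about 40% of the reference cells should be positive, leaving room to see changes in either direction with only modest compression from multiple hits. Calculate the ratio within each experiment and use the spread across your four or more repeats as the uncertainty. Go ahead and book the microscope.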